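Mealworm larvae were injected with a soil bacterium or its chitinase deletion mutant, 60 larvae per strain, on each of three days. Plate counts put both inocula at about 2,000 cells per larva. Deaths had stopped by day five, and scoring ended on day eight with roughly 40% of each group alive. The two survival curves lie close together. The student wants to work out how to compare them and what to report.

Many larvae survived the parent strain, and the analysis follows from that. Each death is a race that host defenses lose to bacterial growth. When a dose kills every animal, a mildly impaired mutant may win just as reliably, and a lower dose is needed to expose it. Here the race already goes either way, so a defect has room to raise survival, and further dilution is unlikely to help. Run the usual log-rank test, stratified by day, and report death times and final survival. If it is nonsignificant, report that no difference was detected at this dose.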